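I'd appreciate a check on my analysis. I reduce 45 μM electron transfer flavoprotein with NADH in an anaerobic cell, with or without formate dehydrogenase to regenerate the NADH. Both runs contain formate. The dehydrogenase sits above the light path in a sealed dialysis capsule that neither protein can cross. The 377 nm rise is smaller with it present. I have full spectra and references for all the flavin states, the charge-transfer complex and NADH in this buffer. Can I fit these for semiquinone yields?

Yes, go ahead with the fit. References from a free protein become unreliable when a partner binds it and changes the semiquinone's spectrum. Your dehydrogenase is behind a membrane, so the proteins never touch and your references describe what is in the beam.

Subtract the buffer baseline, then fit each spectrum as A(λ) = path length × Σ εᵢ(λ)cᵢ. Include oxidized flavin, semiquinone, hydroquinone, the charge-transfer complex and NADH. Keep concentrations nonnegative and hold total flavin at its known value. Let NADH vary freely, because it is being regenerated and can pass through the membrane.

Use the whole recorded range. NADH and the other flavin states also absorb at 377 nm, so that wavelength alone cannot give the yield. Continued regeneration could, for example, push more flavin to hydroquinone, which the fit will reveal.

Inspect the residuals for systematic features, then divide the fitted semiquinone concentration by 45 μM to obtain radicals per protein. Compare the two conditions at matched times and report the variation between replicates.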